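Bright specks crowd the top of an inner-ear hair cell loaded with calcium dye. They are probably dye-filled organelles, and they keep shining when calcium falls elsewhere. Measuring below them recovers a decrease that the whole cell understates. An inert contribution to any pooled signal will compress the response in this way.

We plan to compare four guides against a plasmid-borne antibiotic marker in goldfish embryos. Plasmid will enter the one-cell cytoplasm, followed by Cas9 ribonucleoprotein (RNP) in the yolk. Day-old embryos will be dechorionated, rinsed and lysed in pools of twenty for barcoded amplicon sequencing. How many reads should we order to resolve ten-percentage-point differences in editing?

Plasmid outside nuclei may be our equivalent of the specks. In zebrafish it probably escapes editing, and goldfish merit the same suspicion. If only a tenth of the template were nuclear, for example, a ten-point difference would read as one point, and unequal guides would seem alike. More reads would sharpen that diluted figure without correcting it. Reads cannot be cropped by location as images can, so enrich the sample first.

1. Start at twice the genomic RNP dose, following zebrafish practice.
2. Homogenise on ice and spin at 10,000 × g for 8 minutes, retaining both fractions.
3. Purify nuclei from the resuspended pellet with two 8-minute spins through 1 M sucrose at 5,000 × g.
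4. Sequence a pilot of each fraction. Dilution should show as higher editing in nuclei.
5. Choose the read depth from the nuclear frequencies.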